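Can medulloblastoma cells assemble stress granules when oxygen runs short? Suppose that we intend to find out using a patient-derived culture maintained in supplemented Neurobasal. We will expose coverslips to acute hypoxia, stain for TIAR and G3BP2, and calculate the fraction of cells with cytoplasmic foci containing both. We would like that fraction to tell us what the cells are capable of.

A cell is counted as positive only if it assembles granules during exposure and still has them when fixed. Ignoring background, we can write:

observed fraction = F × R

Here F is the fraction that forms granules under the chosen conditions, and R is the share of those cells that retains them until fixation. The procedure follows from keeping either term from being needlessly small.

First, F belongs to the cells and their medium together. Below 1% oxygen in pyruvate-free DMEM, it reaches about two thirds within an hour for U3024 glioblastoma cells, and U251 cells respond strongly within two. Neurobasal may block formation, so a low count in growth medium cannot establish inability. Pyruvate is a likely but unconfirmed reason, which is why we replace the whole medium. About an hour beforehand, we move the cells to serum-free, high-glucose DMEM with glutamine and no pyruvate.

Second, F depends on the stimulus. Liquid holds dissolved oxygen, so we remove half the medium and flush with nitrogen for ten minutes to get below 1%. We run separate exposures of one and two hours, reflushing the longer one midway.

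Third, R falls once air returns. In U251 it reaches zero within 15–30 minutes, making the product zero however large F was. We therefore fix immediately, keeping R near one.

Finally, we account for background. Changing medium could itself stress the cells, so we score identically handled normoxic coverslips and look for an excess of double-positive cells under hypoxia.

These conditions come from glioblastoma, and neither the medium effect nor the one-hour switch is established for medulloblastoma. We therefore begin with pyruvate-free DMEM and include growth-medium coverslips as a check. If those respond clearly, we keep the growth medium. If they show little, we base our report on the promptly fixed DMEM samples and state the conditions tested.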